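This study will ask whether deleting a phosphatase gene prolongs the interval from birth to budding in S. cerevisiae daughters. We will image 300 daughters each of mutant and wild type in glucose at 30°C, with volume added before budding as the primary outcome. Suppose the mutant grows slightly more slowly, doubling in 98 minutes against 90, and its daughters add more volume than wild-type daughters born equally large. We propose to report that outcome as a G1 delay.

Effect of growth rate. Volume scores mislead when a slow strain gains less than wild type, or when slow growth cancels the extra gain from a real delay. Daughters of a given birth size keep almost the same average G1 across media giving doubling times of 86–124 minutes, so slower growth by itself lowers gain.

In the outcome considered here, the slower strain gains more. Under exponential growth, log gain is the product of specific growth rate and G1 duration. A cell that starts at the same size and grows more slowly can add more only by taking longer. The growth difference can make the volume score understate the delay, but cannot have created it.

Analysis. We will group daughters into birth-volume bins shared by both strains, calculate ln(budding volume/birth volume) for each cell, and average the mutant-minus-wild-type differences in bin medians.

Reporting. Bud emergence follows commitment to division, so the claim will concern time to budding and will not assert that commitment itself is late. A clear excess in gain will be reported as a G1 delay, as proposed.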